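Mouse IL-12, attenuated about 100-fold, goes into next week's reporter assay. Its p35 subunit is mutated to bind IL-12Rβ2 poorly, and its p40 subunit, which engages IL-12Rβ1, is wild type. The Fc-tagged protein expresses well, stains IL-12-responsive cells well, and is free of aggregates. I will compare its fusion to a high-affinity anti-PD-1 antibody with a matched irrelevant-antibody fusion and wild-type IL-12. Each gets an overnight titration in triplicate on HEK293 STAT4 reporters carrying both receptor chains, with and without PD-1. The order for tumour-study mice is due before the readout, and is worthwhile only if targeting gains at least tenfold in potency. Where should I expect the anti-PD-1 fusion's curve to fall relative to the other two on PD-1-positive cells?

The hoped-for gain comes from PD-1 holding a cytokine on cells that it would otherwise bind poorly, so we need to know which step the mutation weakened. Mouse IL-12 is captured largely through p40 binding IL-12Rβ1, then recruits IL-12Rβ2 to signal. Our p40 is intact, and the good staining suggests that capture still works. The hundredfold loss therefore probably arises after the protein has landed.

Once on the membrane, the mutant keeps meeting β2 and letting go, often before a productive complex forms. Anchoring it to PD-1 concentrates it near the surface, but β1 already does that, and a second anchor does not lengthen the p35 contact. The antibody can still load β1 at lower doses, which should shift the curve somewhat. Once β1 is occupied, however, extra tethered cytokine adds little. A large gain remains possible if PD-1 is abundant and captures far more efficiently than β1, but we have not established that.

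Overnight, PD-1 will also carry some bound fusion into the cells. That could trim potency at the lowest doses, although continued receptor synthesis and an accumulating reporter make it unlikely to decide the result. Nor should poor protein quality mislead us, given good expression, binding and no aggregates. Any steric cost of fusion should be shared by the irrelevant-antibody control, and the PD-1-negative cells will show whether a shift really depends on targeting. The risk that remains is that we are improving delivery when the defect lies in receptor assembly.

On PD-1-positive cells, we should expect the anti-PD-1 curve to lie close to the irrelevant fusion, perhaps a few-fold to its left, and well to the right of wild-type IL-12, possibly with a lower plateau. I would put the chance of missing tenfold at about two in three, since staining does not measure affinity. We should hold the mouse order until the titration is read, even if that costs us a delivery slot.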